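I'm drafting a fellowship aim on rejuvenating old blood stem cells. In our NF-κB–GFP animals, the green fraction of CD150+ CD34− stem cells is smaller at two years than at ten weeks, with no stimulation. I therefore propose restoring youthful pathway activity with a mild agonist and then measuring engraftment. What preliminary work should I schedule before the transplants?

Establish that there is anything to restore, because those cells may already signal more. Low-grade activity can escape the reporter, and highly activated old cells may differentiate beyond your gate, though neither mechanism is proven.

Compare ages using phospho-p65 in freshly pooled stem and progenitor cells, plus stem cell Il6 transcripts, IL-6R and TLR4. Keep the agonist aim only if these fall. If they rise, consider inhibition instead.

Before presenting the GFP figure, verify that LPS plus Pam3CSK4 still induces the old reporter, and test whether green stem cells replate disproportionately poorly with age.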